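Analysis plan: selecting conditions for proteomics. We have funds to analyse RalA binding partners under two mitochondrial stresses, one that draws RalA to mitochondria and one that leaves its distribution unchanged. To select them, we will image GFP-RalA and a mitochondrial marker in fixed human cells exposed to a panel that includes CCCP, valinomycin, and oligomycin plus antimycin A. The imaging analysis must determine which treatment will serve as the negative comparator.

The usual approach would rank treatments by overlap and take an unchanged score as negative, but this ignores protein gathering just outside mitochondria. In human cells, overlap detects RalA recruitment after oligomycin plus antimycin A, yet working experience shows that it misses nearby RalA after CCCP or valinomycin. We could therefore pay to compare two conditions that both move RalA.

Every treatment will first be classified from its images and two-channel line profiles. Coincident peaks will be scored by overlap, and offset peaks by proximity.

For proximity, each channel will be median-filtered, top-hat-filtered and thresholded, and the binary masks averaged. Within sliding windows, initially 64 × 64 pixels, the mean nonzero value will be multiplied by the lesser of the two between-channel ratios. Nonzero scores will be averaged per image. Comparisons will use identically scored vehicle and random fields from independent experiments.

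We expect this to rule out CCCP and valinomycin as negatives. The comparator will be a treatment that shows no adjacent accumulation and matches vehicle on its assigned metric.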